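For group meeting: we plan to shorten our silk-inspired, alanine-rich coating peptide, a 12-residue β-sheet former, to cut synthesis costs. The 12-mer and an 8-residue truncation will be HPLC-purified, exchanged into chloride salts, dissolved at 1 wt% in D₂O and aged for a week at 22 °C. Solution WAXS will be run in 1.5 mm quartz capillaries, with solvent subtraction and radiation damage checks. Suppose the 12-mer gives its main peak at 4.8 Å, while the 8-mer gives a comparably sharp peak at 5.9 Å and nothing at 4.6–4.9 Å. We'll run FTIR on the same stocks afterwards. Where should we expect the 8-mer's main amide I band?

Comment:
We should start with what 5.9 Å could physically be. It cannot be the distance between hydrogen-bonded strands, because backbone geometry holds that near 4.7 Å, and another ångström would break the bonds. So we aren't looking at a loosened version of the 12-mer's repeat. Either the 8-mer has a different conformation, or we are seeing a different direction through a sheet assembly.

Could it have simply dissolved into coil or polyproline II? Truncation favours that, and would put the band near 1645 cm⁻¹, but free chains give broad scattering, whereas our peak is sharp. Packed helices deserve a thought, since alanine likes them and a 3₁₀ helix has a pitch near 5.9 Å. However, eight ordinary residues make a poor helix in water, and we would expect helix packing to give a stronger peak at longer spacing. Crystalline salt is unlikely in a dilute chloride solution, and the exchange also removes the trifluoroacetate band near 1673 cm⁻¹.

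Sheet stacking fits our composition better. Methyl side chains let alanine sheets sit about 5.3 Å apart, and a few larger residues could widen that to 5.9 Å. The awkward part is the missing strand reflection, which we can't readily blame on orientation in a bulk capillary sample. But when neighbouring sheets are offset by half a strand spacing, their contributions to that reflection cancel. Intensity appears instead in mixed reflections, here around 4.4 Å, outside our empty window. Silk-like crystals can therefore keep their hydrogen bonds while showing little at 4.7 Å. Amide I responds to coupling within each sheet and cares much less about how the sheets stack.

We should expect the main band near 1620–1625 cm⁻¹, still β-sheet, with a weak partner around 1685 cm⁻¹ if the strands are antiparallel. We'd give that roughly two chances in three. The main risk is that ordered material is only a minority of the 8-mer stock, leaving dissolved peptide to dominate near 1645 cm⁻¹.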